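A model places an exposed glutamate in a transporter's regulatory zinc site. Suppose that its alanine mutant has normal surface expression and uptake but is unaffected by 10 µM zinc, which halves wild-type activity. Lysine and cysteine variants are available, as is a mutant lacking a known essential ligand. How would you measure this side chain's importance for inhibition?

Model answer: A predicted contact is being explored by substitution, and introduced groups can have effects unrelated to the group they replace. This deceives when removal does nothing and those effects are used to save the prediction. Dopamine transporter D206 is a probable example, although laboratories differ and each such case needs checking.

Here there is no negative result to explain away. Simply removing the side chain impairs inhibition in an otherwise healthy protein, so the standard analysis applies.

Titrate the alanine mutant, wild type and the ligand-deficient control from submicromolar to millimolar zinc. Compare one- and two-component fits, and report the potency and fraction of any remaining high-affinity inhibition. If the mutant matches the control, conclude that high-affinity inhibition requires this side chain.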